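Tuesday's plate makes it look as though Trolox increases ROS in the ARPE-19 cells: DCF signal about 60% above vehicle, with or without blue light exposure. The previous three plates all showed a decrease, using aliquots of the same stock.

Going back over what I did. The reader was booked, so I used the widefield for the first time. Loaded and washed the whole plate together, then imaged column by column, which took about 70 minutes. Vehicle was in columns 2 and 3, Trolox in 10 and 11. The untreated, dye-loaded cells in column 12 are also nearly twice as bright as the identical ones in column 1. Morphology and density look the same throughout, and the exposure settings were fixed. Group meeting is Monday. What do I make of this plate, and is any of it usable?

This is almost certainly a timing artefact. DCF signal accumulates after loading, and your identical columns 1 and 12 differ nearly twofold, enough to explain the 60% rise in Trolox wells imaged late.

The Trolox comparison isn't usable, because treatment is confounded with time and position. Trolox being dimmer than neighbouring column 12 would fit your earlier results, but two edge columns can't support a reliable correction. On Monday, show the three reader plates, and use columns 1 and 12 to explain excluding this one.

Repeat on the reader with treatments interleaved. If you need the widefield, stagger loading so every well has the same delay, and focus in transmitted light, since excitation itself oxidises the dye.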